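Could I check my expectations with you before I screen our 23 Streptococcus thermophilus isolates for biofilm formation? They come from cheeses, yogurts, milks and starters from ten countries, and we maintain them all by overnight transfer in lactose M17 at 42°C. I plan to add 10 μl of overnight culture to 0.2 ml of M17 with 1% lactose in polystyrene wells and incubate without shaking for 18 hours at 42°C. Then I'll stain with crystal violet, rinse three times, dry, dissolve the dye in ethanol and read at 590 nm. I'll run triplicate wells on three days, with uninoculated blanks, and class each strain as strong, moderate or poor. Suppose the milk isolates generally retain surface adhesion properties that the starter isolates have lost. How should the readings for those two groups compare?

Crystal violet reports the material left on the well after rinsing, so strains that attach and accumulate should retain more dye. Lactose M17 at 42°C suits both groups, and 18 hours gives them ample time to grow from that inoculum.

One thing I considered is your maintenance by overnight transfer, which can favour cells that stay suspended and gradually select against adhesion. At roughly seven generations per 1:100 transfer, though, an initially rare variant with a modest advantage would need many weeks or months to take over. It would also have to do so in most of your milk isolates to erase the contrast. If they retain adhesion as you suppose, that hasn't happened, although freezing stocks now would keep it that way.

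The other question is whether settled cells could make the starters look adherent. S. thermophilus chains do sediment in static wells, and vigorous starters may produce plenty of biomass. Your three rinses should remove most loose sediment, however, and the blanks account for dye retained by the medium and plastic. A substantial deposit would have to survive those rinses to rival an attached biofilm, so modest growth differences are unlikely to reverse the comparison.

You should therefore expect generally higher blank-corrected A590 readings from the milk isolates, with more of them classed as moderate or strong, while the starters should mostly sit near the blank and be classed as poor. Some overlap would be unsurprising, since not every adhesin binds well to polystyrene. Your plan is suitable for showing that difference.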